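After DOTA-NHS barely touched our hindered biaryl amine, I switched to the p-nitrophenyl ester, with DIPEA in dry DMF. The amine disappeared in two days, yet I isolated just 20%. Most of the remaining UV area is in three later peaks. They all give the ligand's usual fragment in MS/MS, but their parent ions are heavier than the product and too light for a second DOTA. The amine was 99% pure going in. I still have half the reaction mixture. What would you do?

I'd heat the remaining half before purifying it. Those peaks are probably your product with one, two and three extra nitrophenyl groups, presumably esters on DOTA, which heat cleaves. Check for +121, +242 and +363.

Stir it at 70 °C for 3 hours with the DIPEA still present, testing an aliquot first if the ligand's stability is uncertain. Purify once LC-MS shows the peaks have collapsed into product. If they linger, keep heating with hourly checks, stopping if anything degrades.

For saved late fractions or a heat-sensitive ligand, try an aliquot in aqueous acetonitrile at pH 11 to 12 with NaOH for 30 to 60 minutes, then acidify. Strip most of any DMF before scaling that up. Use carbonate for longer if the ligand is base-sensitive, and avoid amine quenches, which form amides.

If the masses don't fit and the peaks survive, check the reagent's purity, and next time acylate with chloroacetyl chloride, displace with DO3A tri-tert-butyl ester and deprotect with TFA.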